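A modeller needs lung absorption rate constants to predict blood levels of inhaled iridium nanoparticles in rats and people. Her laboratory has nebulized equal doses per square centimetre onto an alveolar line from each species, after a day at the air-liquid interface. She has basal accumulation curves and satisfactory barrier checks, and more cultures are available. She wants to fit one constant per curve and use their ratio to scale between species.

A particle reaches basal medium only after crossing the liquid on the cells and then the cells themselves. A fitted constant blends both stages. Cultures build that liquid themselves, and within a day its depth can differ severalfold.

One microlitre spread over one square centimetre stands 10 µm high, so depth h (µm) = 10 × volume (µL) / area (cm²). If nebulization adds depth n, a dose D (ng/cm²) starts at concentration C (µg/mL) = 10 × D / (h + n). Tripling total depth thus cuts concentration to a third while lengthening the path. Her species ratio could partly reflect liquid depth, making h the essential missing measurement.

1. Set aside about ten inserts per line, untouched by barrier assays that wet the surface. Withdraw apical medium uniformly and note when. On 3 µm pores, gently scrape away cells growing underneath.

2. When exposure is due, pipette the liquid from these spares without rinsing, and calculate the mean and standard deviation of h. Under about 10 µm, give an upper bound or image confocally.

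3. Measure the nebulizer's deposited volume, convert it to n, and compare C between lines.

4. Try several doses, keeping one with quantifiable basal signal where the fraction crossing is independent of dose in both lines. Thin layers may encourage agglomeration.

5. Straight after dosing, wash the undersides and move inserts to clean plates, since aerosol can bypass the cells.

6. Early and late, harvest two apical rinses, cells and basal medium as separate compartments. Check their total against deposition in empty wells. Recovering about three quarters is realistic.

7. If the deeper culture retains particles apically and later catches up, equalize depths, recheck the barriers and see whether the lag persists before assigning constants to the cells.

Depth's causal role is plausible but unproven, and no validated correction exists, so she cannot simply rescale her constants by it or borrow published depths. Matching depths would lessen the concern, as would needing only late, low-dose endpoints.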